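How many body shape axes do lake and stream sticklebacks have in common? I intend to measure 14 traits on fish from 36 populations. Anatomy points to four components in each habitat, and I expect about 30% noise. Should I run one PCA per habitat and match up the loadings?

Matching would mislead you: identical axes miss .95 congruence about half the time, even after maximal congruence rotation. Standardize within populations and fit them all in one simultaneous component model, with some loadings equal everywhere and others cluster-specific. Plot explained variance for zero to four specific components.

Knowing your total matters. With simulated data the shared count is then usually right, against about half the time otherwise, though near matches sometimes pass as shared. Report as common the axes still constrained where the plot levels off.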